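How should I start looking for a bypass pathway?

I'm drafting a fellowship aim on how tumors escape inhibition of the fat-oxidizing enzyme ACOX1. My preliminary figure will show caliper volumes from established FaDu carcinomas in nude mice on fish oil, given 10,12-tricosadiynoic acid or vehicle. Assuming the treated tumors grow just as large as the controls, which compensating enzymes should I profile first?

Best answer: The fish oil is what catches my eye. On that diet, your inhibitor reduces non-necrotic cancer cells in sections of established FaDu tumors in nude mice, although calipers register no response. Equal volumes therefore wouldn't demonstrate escape.

Section drug and vehicle tumors harvested after equal dosing. Stain nuclei and pan-keratin, a carcinoma marker, then count non-necrotic, positive cells across whole sections while blinded. Recut if tearing accompanies the difference. These counts aren't a proven measure of total burden, so show them with the volumes, and choose your aim after seeing both.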